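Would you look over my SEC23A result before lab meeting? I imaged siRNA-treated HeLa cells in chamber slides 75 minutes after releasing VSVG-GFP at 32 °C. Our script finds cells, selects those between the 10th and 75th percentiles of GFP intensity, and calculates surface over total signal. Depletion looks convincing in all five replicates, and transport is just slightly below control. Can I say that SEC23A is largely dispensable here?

Your 75th-percentile ceiling removes the cells most likely to show a defect. SEC23B probably compensates at modest loads, leaving around 10% inhibition, whereas bright cells may lose around 30%.

Restore the healthy, unsaturated bright cells, but don't pool them with the others, which would dilute their effect. Set shared low, medium and high boundaries per replicate, with high covering the controls' brightest fifth. Report the knockdown-to-control ratio of median transport for each, treating high as primary. My estimates are tentative, so check whether the conditions diverge as GFP rises.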